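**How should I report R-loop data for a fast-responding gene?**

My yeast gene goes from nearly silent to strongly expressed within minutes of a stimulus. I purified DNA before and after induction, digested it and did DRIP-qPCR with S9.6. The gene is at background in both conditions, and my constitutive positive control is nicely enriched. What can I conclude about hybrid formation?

DRIP signals come from hybrids that formed in cells and then survived purification and digestion. Newly induced ones may be too fragile, whatever happens at your control locus, so you cannot conclude absence.

Use R-ChIP instead. Express FLAG-tagged RNase H1, induce, and crosslink with 1% formaldehyde for 10 minutes before spinning down. Shear the chromatin, pull down FLAG and quantify the recovered DNA. Enrichment over uninduced, intergenic and induced empty-vector controls indirectly indicates hybrids. Support across genes remains limited, so check it against DRIP at yours.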